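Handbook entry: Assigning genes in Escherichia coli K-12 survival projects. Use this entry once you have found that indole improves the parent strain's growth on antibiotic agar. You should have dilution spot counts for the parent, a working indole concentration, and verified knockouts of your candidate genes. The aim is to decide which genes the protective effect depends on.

1. Choose a strongly inhibitory antibiotic dose for each strain, so that all start from similar inhibition.
2. Pour 0, 0.1, 0.25, 0.5 and 1 mM indole plates with and without that dose. This step matters most, because a knockout that fails at the parent's concentration may respond to less or more.
3. Enclose concentrations separately, since indole vapour protects, and count spots at one fixed time.
4. Calculate log10(count with antibiotic/count without) at each concentration, then subtract the zero-indole value to obtain protection. Treat empty spots as detection limits, and flag concentrations that impair growth alone.
5. For unprotected strains, try 0.05 mM, 2 mM if tolerated, and nearby antibiotic doses, because the first series may miss the response.
6. Regrow isolated survivors without either compound and retest them, since stable resistance can mimic protection.
7. Call a gene required within the tested range only if its curve is flat and complementation restores protection. Reproducible protection at any dose excludes a strict requirement.

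Evidence for dose shifts is qualitative and mostly from Pseudomonas aeruginosa with ampicillin, so let your own curves show whether K-12 behaves similarly.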